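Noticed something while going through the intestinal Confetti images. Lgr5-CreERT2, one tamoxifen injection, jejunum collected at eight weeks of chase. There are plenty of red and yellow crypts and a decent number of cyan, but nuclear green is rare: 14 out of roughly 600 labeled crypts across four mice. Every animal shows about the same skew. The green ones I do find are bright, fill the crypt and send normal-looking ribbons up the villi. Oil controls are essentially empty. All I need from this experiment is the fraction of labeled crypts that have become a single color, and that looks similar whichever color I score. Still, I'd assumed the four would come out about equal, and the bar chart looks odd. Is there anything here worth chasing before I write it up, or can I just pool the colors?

You can pool the colors. Scarce nuclear green is a familiar feature of Confetti, because the four recombination outcomes aren't equally likely, and GFP often makes up only a few percent of clones. Your 14 of 600, or about 2%, fits that. The skew is consistent across mice, the green clones are bright and healthy, and the oil controls are clean, so I see nothing to chase.

Calculate the single-color fraction for each mouse and report the four values with their mean, treating the mouse as the replicate. Fourteen green crypts are too few to support their own estimate, but they belong in the total. Say in the methods whether single color means the whole crypt is filled, since a crypt with one color plus unlabeled cells hasn't yet become monoclonal.

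Unequal colors matter mainly because two independent clones can share a color and look like one. That is a small effect at eight weeks, when most crypts have resolved, and if you ever model it, use your observed frequencies rather than 25% each.

I'd move the color bar chart to the supplement and add a sentence such as, "Nuclear GFP clones were underrepresented, as is common with this reporter, and colors were pooled for analysis."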